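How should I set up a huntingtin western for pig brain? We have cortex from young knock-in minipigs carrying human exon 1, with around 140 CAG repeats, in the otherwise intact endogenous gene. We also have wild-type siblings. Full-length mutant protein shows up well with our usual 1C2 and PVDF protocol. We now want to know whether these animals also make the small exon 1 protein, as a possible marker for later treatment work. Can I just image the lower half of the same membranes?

I would run fresh blots, since an empty lower half would tell you little. A good full-length signal does not validate detection of the small species. PVDF can keep longer huntingtin while losing exon 1, and 1C2 sometimes fails on the endogenous fragment even with that many glutamines.

Switch to nitrocellulose and mEM48, after checking that your allele preserves its epitope just beyond the proline-rich region. Titrate from 1:50. Load whole sonicated RIPA lysate and leave the stacking gel attached for transfer, so that the antibody can show aggregates as well as soluble protein.

Don't navigate by calculated mass. At your repeat length, the fragment should be close to 50 kDa on 4-20% Tris-glycine, but it may be close to 100 kDa on 3-8% Tris-acetate. Borrow brain lysate from an exon 1 transgenic mouse with a similar repeat to mark the spot. A comigrating band absent from the wild-type siblings supports an exon 1-sized product, although it does not define where the protein ends.

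All this derives from mice, where results already differ between groups. Check it in pig by running duplicate lanes under both protocols.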